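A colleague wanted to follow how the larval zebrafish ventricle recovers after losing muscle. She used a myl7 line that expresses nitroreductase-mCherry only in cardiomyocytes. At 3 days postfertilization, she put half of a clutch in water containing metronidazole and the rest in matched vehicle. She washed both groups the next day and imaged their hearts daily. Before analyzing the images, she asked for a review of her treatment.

The bath was appropriate. Bathing confounds a heart experiment when the driver also puts nitroreductase in other tissue, such as the central nervous system, because both populations are then damaged. In that case, injecting metronidazole into the caudal vein can deplete cardiac cells without detectable retinal loss. Her line expresses the enzyme only in cardiomyocytes, so the promoter already supplies the selectivity she needs. She should go ahead, confirm cell loss against the vehicle group, and measure recovery from the time of washout.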